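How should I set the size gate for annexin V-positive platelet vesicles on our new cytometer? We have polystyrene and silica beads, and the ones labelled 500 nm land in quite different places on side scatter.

I'd use the beads to calibrate side scatter with a Mie model, then gate on estimated vesicle diameter. Your beads should land apart, because polystyrene has a refractive index of about 1.6, silica about 1.45 and vesicles about 1.40. A 500 nm polystyrene bead can scatter as much as a vesicle well over a micron across, so gating on it risks including platelets.

- Run several traceable bead sizes, roughly 100 to 1,000 nm, at your sample settings.
- Enter their medians, sizes and refractive indices into FCMPASS, which is free for academic use. Rosetta Calibration is a commercial alternative with its own beads.
- Set the lower boundary above buffer noise, often around 200 to 300 nm on a sensitive instrument, and the upper at 1,000 nm. Check it against fresh platelets.
- Within that gate, count events positive for both annexin V and CD41 or CD61, using filtered calcium-containing buffer. Add hirudin if staining plasma, to prevent clotting.
- Include reagent-only, EDTA and detergent controls, plus serial dilutions to check for swarming.

If modelling isn't practical, use silica as the closer match and call the gate silica-equivalent, since it still underestimates vesicle size. Either way, fix the settings, recheck the beads daily and report the range and assumed refractive index, as small shifts at the lower boundary change counts considerably.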